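**When a donor seems to do nothing**

Anyone breeding conditional knockout mice expects the gene to work until an enzyme cuts it out. In one Atf4 line, however, the DNA inserted to guide the cut already prevents protein production. Cutting changes nothing, because the controls have nothing left to lose. Any impaired control can hide an effect this way.

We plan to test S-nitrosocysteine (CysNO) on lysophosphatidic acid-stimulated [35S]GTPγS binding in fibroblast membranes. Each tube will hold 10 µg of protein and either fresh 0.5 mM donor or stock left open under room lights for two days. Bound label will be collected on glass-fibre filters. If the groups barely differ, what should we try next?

Agreement between two treated samples can mean that both were affected. Old stock may, like the insertion, remove the response beforehand, making a real inhibitor look ineffective.

Aged CysNO is not automatically inert. In rat brain sections it nearly abolishes receptor-stimulated binding, probably through decay products, while fresh donor acts selectively and enhances muscarinic responses. Check whether membranes suffer similarly before raising the dose.

1. Run untreated, pH-matched vehicle, fresh donor and aged stock as four treatments, each with and without agonist.
2. Drop aged stock as a control if it differs from untreated and vehicle tubes.
3. Test whether 1 mM dithiothreitol during labelling reverses any fresh-donor effect.
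4. Repeat with other fresh donors, including S-nitrosoglutathione.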